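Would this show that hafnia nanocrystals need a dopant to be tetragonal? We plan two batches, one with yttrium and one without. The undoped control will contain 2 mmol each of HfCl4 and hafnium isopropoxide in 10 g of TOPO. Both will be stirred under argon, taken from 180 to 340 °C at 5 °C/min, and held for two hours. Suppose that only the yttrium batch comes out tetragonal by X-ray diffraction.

Both batches share a slow approach to temperature, and your claim would reach beyond that one route. When a solid can nucleate during warming, the form you collect may record how it was heated as much as what it contains.

Your control will give monoclinic rods, probably because it starts crystallizing in a range, between 200 and 340 °C, that favors elongated growth. You could conclude that adding yttrium changes the outcome of this ramp. Calling a dopant necessary would be wrong.

Undoped HfO2 comes out tetragonal when the same precursors are dropped into TOPO already at 340–390 °C, so include that control. Premix the solids in a glovebox, heat the 10 g of TOPO alone to 340 °C, and add them in one portion with strong stirring and an argon counterflow, using a hood and shield. Keep your two-hour hold. Addition at 390 °C also gives tetragonal dots, slightly smaller, but 340 °C matches your other batches and isolates the effect of the heating route.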